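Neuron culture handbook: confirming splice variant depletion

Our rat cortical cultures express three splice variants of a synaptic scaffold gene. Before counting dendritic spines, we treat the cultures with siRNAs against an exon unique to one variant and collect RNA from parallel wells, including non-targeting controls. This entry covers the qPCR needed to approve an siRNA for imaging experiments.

Assaying only the targeted variant is customary, but it misses the reproducible shifts that unmatched variants often show.

1. Measure all three variants for every siRNA, because siblings may rise with one reagent and fall with another, usually changing less than the target.
2. Calculate target (T) and sibling (S) levels as 2^(−ΔΔCt). Report each T/S too, since it captures the skew.
3. Compare three independent transfections against control variation, because evidence is too thin to predict shift sizes.
4. Approve siRNAs with T clearly below 1 and each S. Equal falls mean whole-gene knockdown.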